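Reading hastily, I'd have called that marker in beer from infected barley coumaroylserotonin, a familiar plant compound. The mass is identical and the fragments broadly similar. Yet it's an isomer, with one oxygen elsewhere, as a diagnostic fragment reveals.

Likewise, a small blot band that grows after DNA damage looks like a piece of focal adhesion kinase. In some cells it's a separately made protein matching the kinase's tail. Both mistakes turn one resemblance into an identity.

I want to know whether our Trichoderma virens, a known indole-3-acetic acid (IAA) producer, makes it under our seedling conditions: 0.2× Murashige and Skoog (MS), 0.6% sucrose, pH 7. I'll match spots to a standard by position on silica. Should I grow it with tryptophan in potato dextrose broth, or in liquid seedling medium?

Position is my only evidence, and whatever shares it will be counted as what I expect. My spot is their mass or band, so I could report IAA that isn't there.

Neither reading predicts the medium's effect. It's simply known, without explanation, that producers can yield no detectable IAA in dilute MS despite branching roots on it. So I'll use seedling medium, keeping broth as a positive control, each with and without 10 mM tryptophan. I'll require the standard's colour after van Urk–Salkowski spray, strengthening with tryptophan, and extract activity in DR5::GUS auxin reporter seedlings. If only broth passes, production on my plates stays unsupported.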